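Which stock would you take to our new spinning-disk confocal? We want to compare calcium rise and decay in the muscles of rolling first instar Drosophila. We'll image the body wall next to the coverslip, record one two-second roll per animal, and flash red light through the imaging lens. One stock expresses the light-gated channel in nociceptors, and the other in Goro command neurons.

Bleaching is the standard fear when measuring decay, but a single two-second exposure gives it little opportunity.

More consequential is that the flash strikes first the same surface that you record. Whenever a movement is aimed relative to its trigger, that surface may nearly always be doing the same thing.

Nociceptors could provide that aim, while your thin section samples muscles either entering or leaving the C-bend. You might end up comparing a well-measured rise with a decay based on two or three animals.

Second instars roll toward the side receiving nociceptive input, and stimulating through the lens puts contracting muscles in view roughly four times out of five. The cause is probably a light gradient across the body, which could be weaker in your smaller larvae, so here the bias is only a suspicion. I would still take the Goro stock, because activating these downstream neurons has yielded both views. Classify about twenty pilot rolls by phase, with some from the nociceptor stock alongside to test the suspicion. Then size the experiment by the scarcer view, and analyze the two views separately.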